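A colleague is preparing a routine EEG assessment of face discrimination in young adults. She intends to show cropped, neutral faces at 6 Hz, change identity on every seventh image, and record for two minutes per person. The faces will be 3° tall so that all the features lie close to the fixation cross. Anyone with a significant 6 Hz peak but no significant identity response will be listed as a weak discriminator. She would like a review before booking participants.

This design can put ordinary observers on her list. Faces 3° tall weaken the identity response enough that it often goes undetected in two minutes. Keeping the features near the cross does not make detection dependable: across five fixation positions, expect most people to pass at only some, and roughly one in seven to pass everywhere. Her quality check will not expose this, because the 6 Hz response almost always stays significant. Whether small faces hinder the extraction of detail or simply give less scalp signal is unresolved, but enlargement helps in either case.

The essential revision is to make the faces 6.7–12° tall. For her single condition, 6.7° with the cross just below the nasion detects most people's responses, though that position has not been shown to beat the others.

Even then, about a third of people miss at one or more of five positions. She should repeat any failed recording and, if it fails again, try other positions twice each before labeling anyone. She should book participants once the larger faces and these repeats are in the protocol.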